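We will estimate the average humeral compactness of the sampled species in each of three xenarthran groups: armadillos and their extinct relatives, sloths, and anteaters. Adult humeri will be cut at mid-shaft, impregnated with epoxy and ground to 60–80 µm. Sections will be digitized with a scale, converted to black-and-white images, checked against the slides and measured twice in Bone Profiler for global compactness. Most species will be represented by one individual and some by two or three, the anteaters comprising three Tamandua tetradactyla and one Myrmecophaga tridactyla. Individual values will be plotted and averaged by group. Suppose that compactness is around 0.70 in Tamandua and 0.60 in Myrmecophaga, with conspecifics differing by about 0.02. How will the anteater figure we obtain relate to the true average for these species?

I first need to see what each bone contributes to the average. The target is the mean of the sampled species, so Tamandua and Myrmecophaga should each count for half, giving (0.70 + 0.60)/2 = 0.65. Averaging individuals gives Tamandua three quarters of the weight, so I get (3 × 0.70 + 0.60)/4 = 0.675. The excess of 0.025 is a quarter of the gap between the species.

Could individual variation swamp that? If I treat 0.02 as a rough standard deviation, the uncertainty in the species-weighted mean is about 0.012, mostly from the single Myrmecophaga. The weighting error is about twice as large and has a fixed direction. It would only fall to that noise level if the species differed by about 0.05 or less.

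I also consider whether section thickness or thresholding could blur small cavities. At 60–80 µm, sections are thin beside a medullary region several millimetres or more across, and the images are checked against the slides, so I would expect a residual error of roughly 0.01 or less. Measuring twice checks repeatability but leaves the weights unchanged.

I therefore expect an anteater figure of about 0.675, overestimating the true two-species average of about 0.65 by 0.025, or roughly 4%, because Tamandua is counted three times. I would keep the individual points on the plot, but average within each species first and then across species, doing the same for sloths and for armadillos and their relatives.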